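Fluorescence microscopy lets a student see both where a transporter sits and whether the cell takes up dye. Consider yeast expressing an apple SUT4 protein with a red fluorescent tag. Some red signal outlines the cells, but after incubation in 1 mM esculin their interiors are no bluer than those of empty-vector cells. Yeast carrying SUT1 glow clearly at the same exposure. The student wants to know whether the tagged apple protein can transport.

A dark cell at this concentration does not answer the question. The customary 1 mM suits high-affinity carriers, whereas SUT4 proteins generally need more substrate. In the relation v = Vmax × S/(Km + S), take Km as 8 mM for illustration. Raising the substrate concentration S from 1 to 8 mM then speeds uptake four and a half times. At the lower dose, a functional carrier with a modest Vmax can be wholly invisible, however bright SUT1 appears. Longer exposure brightens the background as well, so the useful change is in the loading solution.

First, prepare 8 mM esculin in 25 mM phosphate buffer at pH 5, and dilute portions to 4, 2 and 1 mM. Make sure that no solid remains, and avoid high calcium, which suppresses transport. Suspend transporter and vector pellets separately in 200 µL of each solution. After 60 minutes of shaking at 30 °C, collect them at 1,300 × g for five minutes and rinse twice with 200 µL of buffer.

Next, image at fixed settings through filters suited to 367 nm excitation and 454 nm emission. Outline cells in bright field and measure their mean interior intensity, which takes the place of fluorescence per OD600. Compare strains only at equal concentrations, choose a dose that separates them repeatedly, and then adjust pH.

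Finally, load parallel samples in the presence of 20 mM sucrose, glucose or sorbitol. Specific uptake is dimmed most by sucrose, although this small excess will not extinguish it. Establish these points for the untagged wild type before judging any effect of the tag.

The 8 mM starting point derives from sparse data on potato SUT4, and outcomes differ among laboratories, so test it on your own cultures. It is unlikely to overcome failed plasma membrane delivery or an inability to carry esculin. Persistently dark cells call for a radiolabelled sucrose assay.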